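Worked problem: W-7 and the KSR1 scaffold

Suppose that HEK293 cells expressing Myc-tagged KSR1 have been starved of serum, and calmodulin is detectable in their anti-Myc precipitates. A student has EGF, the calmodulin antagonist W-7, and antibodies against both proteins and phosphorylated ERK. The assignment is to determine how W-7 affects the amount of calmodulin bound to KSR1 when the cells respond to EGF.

The first question is what EGF does by itself. In fibroblasts overexpressing KSR1, it removes nearly all bound calmodulin in about a minute. Another antagonist, CGS9343B, leaves the resting complex intact and prevents its removal. A student who compares only stimulated samples, expecting antagonism to weaken binding, could thus mistake a real effect for a loading error. That behavior is known from a single drug and cell line, so for W-7 it is a possibility to test.

First, compare lysis and washing in 1 mM calcium with 1 mM EGTA. Chelation destroys this interaction, and the main experiment should use calcium. There is no reason to assume that calcium will let the proteins reunite and erase the result. Differences established in cells can persist throughout precipitation.

Second, add 100 ng/ml EGF without drug and lyse at 0, 1, 5 and 10 minutes. Note the direction of change and adopt a time when it has run its course.

Third, perform at least three independent experiments containing resting vehicle, stimulated vehicle, resting W-7 and stimulated W-7 samples.

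Fourth, express each lane as R, the calmodulin signal over the precipitated KSR1 signal, with resting vehicle defined as 1. Compare R(stimulated) − R(resting) between treatments. Total release gives roughly −1 and total protection roughly 0. Inspect the resting values too, because a drug that had already destroyed the complex would also give 0.

Fifth, establish that W-7 has not altered survival, protein amounts, resting MEK and ERK binding, or activation of the EGF receptor. A silent receptor would preserve the complex as well.

Sixth, fractionate the cells and measure KSR1 recruitment and ERK phosphorylation. Retention of calmodulin can coincide with lost signaling at the membrane.

Even a clean result shows only that W-7 prevents release, leaving direct stabilization unproven. Extending the conclusion requires a structurally different antagonist and endogenous KSR1.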